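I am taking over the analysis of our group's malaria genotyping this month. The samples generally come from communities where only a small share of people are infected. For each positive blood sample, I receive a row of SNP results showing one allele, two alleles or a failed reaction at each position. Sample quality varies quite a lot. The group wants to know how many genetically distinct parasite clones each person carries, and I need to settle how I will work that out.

THE REAL McCOIL's categorical method fits these data, and my main decision is maxCOI. My instinct was to choose 20, assuming that spare room could affect only heavily mixed samples. That is wrong. At low transmission, samples without any heterozygous calls can land near such a cap, especially when many calls are missing or show the minor allele.

So I will find the highest clone count credibly supported by independent local genotyping, use it as the cap, and keep M0 within it. I will also confirm that each locus has the default minimum of 20 genotyped infections.

Beside every estimate, I will list the missing, heterozygous and homozygous minor-allele fractions. Then I will rerun with different caps and starts, comparing individuals, including those called single-clone. If a homozygous sample leaps upward, that is an artifact. If a capped sample has heterozygosity supporting more clones, I will raise the cap.

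The evidence comes from simulations where the true maximum was known, and my choice could be too low. Wherever I lack local information, I will report results under several caps.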